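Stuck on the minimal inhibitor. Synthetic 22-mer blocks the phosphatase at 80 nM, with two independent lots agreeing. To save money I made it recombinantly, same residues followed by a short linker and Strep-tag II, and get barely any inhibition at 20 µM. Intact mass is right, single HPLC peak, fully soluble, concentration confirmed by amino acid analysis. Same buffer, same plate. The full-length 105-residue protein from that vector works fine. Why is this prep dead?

The prep is probably fine, and the linker and tag are the likeliest problem. The 22-mer may need its own C-terminus for binding, either because the terminal carboxylate makes a contact or because there is no room for an extension. The full-length protein could tolerate the tag because it sits far from the inhibitory segment or because extra contacts compensate. If that segment is internal, a required carboxylate is less likely than interference from the adjacent tag.

The other real possibility is that the two peptides differ chemically. Check the synthesis paperwork for N-terminal acetylation, C-terminal amidation, phosphorylation or cyclization, and check whether your expected recombinant mass includes an initiator methionine or cleavage remnant. A correct mass only shows that you made what you designed.

The quickest decisive test is to order a small amount of the exact recombinant sequence, tag included, plus a version lacking only the linker and tag, and titrate both beside the original. If only the tagged one is dead, the extension is responsible. If both are dead, look to the N-terminus or a missing modification.

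For production, move the tag to the front as a His-SUMO fusion, with a stop codon directly after residue 22. Ulp1 cleavage leaves no extra residues, provided the first is not proline, and reverse-phase HPLC finishes the purification. If activity needs a modification, buying a larger synthetic batch will probably cost less.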